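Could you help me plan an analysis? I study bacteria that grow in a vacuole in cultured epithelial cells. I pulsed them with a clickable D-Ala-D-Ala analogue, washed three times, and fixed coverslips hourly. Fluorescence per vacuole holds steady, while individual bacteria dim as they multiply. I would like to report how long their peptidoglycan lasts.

You need another experiment first. Probe can survive washing, free or bound to precursors, and keep entering the wall. Label then follows dL/dt = I − kL, where I is incorporation and k is the turnover constant. Even a short-lived wall can hold steady near I/k while division dims each bacterium.

1. Find a fast, reversible inhibitor that prevents labeling when added with the probe. In *Chlamydia*, use 125 µM MP265.
2. Pulse, wash, and chase in inhibitor, vehicle, or excess unlabeled D-Ala-D-Ala. Competition alone may barely reduce incorporation.
3. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly.
4. Remove the inhibitor from spare wells after one hour, and fix after 30 and 60 minutes in probe-free medium. Returning fluorescence reveals a reservoir.
5. Fit background-subtracted total fluorescence per vacuole under inhibition to L(t) = A·exp(−kt) + C. The half-life is ln(2)/k.

Check for cell loss and death, and repeat with a second inhibitor. Describe the result as label loss during synthesis arrest, since the drug could affect degradation.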